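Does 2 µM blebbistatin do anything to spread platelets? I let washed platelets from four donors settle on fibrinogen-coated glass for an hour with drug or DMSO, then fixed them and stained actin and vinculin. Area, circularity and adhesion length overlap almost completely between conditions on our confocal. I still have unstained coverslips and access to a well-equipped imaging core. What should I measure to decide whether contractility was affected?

**Best answer:** Most people would remeasure adhesion length at higher resolution, but it barely changes at this dose. Platelets can lose about half their traction and still look normal. What loosens is the packing inside their structures, so measure that.

Image vinculin by STORM with Alexa Fluor 647. Cluster localisations inside adhesions with DBSCAN, starting at a 17 nm radius and 15 points, and check those settings against your precision and background. Calculate each cluster's area and density, meaning localisations divided by area. Expect larger, sparser clusters.

On separate coverslips, image phalloidin and myosin IIA by STED with 20 nm pixels. Draw profiles across actin bundles and divide background-subtracted integrated intensity by full width at half maximum. Segment myosin at one threshold and take each cell's median cluster intensity. Both values should fall.

Stain and image each donor's conditions together with identical settings and blinking correction. Sample 20 to 50 cells per condition blind, then compare paired donor summaries. The evidence is limited and packing is indirect, so run a pilot and confirm force on microposts.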